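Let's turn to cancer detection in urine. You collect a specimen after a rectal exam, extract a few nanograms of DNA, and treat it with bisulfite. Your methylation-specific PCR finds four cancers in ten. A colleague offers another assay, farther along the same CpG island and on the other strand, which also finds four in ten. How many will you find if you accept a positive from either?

Most people say four, since methylation spans the island. Expect nearer six. Even after the exam, tumor fragments are so scarce that one assay's template often reaches the tube without the other's.

Begin as though the assays were independent. Both miss with probability 0.6 times 0.6, so together they catch 64%. Because both depend on tumor shedding, keep roughly seven tenths of that 24-point gain, which gives 57%. Apply the same arithmetic to cancer-free patients, whose false alarms also add up. Seven tenths is only a provisional figure, so check it on real specimens.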